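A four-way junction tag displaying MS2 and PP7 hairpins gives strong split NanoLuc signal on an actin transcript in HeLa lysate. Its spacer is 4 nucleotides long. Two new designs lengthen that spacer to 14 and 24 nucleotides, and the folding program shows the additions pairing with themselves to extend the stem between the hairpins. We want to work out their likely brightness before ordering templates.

The additions pair with themselves, so two nucleotides make one helical step. Light requires the reporter halves to meet, and each step turns one about 33 degrees relative to the other. Hence rotation ≈ 33 × (added nucleotides ÷ 2).

The 14-nucleotide spacer adds five pairs, or 165 degrees, although counting nucleotides would suggest a full turn. Expect near-background light, even with flexible protein linkers. The 24-nucleotide spacer adds ten pairs, or 330 degrees, so signal should return, weakened by distance.

This conversion rests on one scaffold family, so check it with intermediate lengths.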